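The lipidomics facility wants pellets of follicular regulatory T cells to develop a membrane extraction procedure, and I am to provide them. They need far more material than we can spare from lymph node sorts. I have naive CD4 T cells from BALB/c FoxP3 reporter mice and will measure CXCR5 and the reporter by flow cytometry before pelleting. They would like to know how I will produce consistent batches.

Most people would grow Tregs in a big flask with IL-2 and convert them using IL-6, IL-21 and IL-2 blockade, but the resulting CXCR5+ cells would largely have lost FoxP3. Tolerance of IL-6 and IL-21 belongs to Tregs recovered from immunised mice, which I'm not using.

My batches will get TGF-β from the outset, plus antibodies to IFN-γ and IL-4. That is sufficient for both markers, provided I neither top up IL-2, which curbs CXCR5, nor neutralise it, which weakens FoxP3.

Since density probably determines how much IL-2 accumulates, I'll run many identical flat-bottom 96-well plates. Each well will have an anti-CD3/anti-CD28 coat (2 µg/mL each) and 4×10⁴ cells in 200 µL complete RPMI. I'll optimise around 5 ng/mL TGF-β and 10 µg/mL of each blocker, then sort at 3.5 days and verify FoxP3 protein.

Roughly 40% or more should qualify, although a single laboratory's figure needs a pilot in our strain. Matching markers doesn't guarantee matching lipids, so I'll also send a small freshly isolated Tfr sample for comparison.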